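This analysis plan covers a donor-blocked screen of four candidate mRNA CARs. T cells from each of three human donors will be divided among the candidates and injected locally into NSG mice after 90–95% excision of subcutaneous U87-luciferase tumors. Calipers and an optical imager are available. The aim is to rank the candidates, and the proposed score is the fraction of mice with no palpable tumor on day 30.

**Endpoint.** Absence of palpable tumor will be secondary. Without any CAR, unexpanded T cells eradicate most or all tumors in this system within about a month, which would push every candidate toward the top score. Blocking by donor does not remove that ceiling.

**Treatment.** Each donor block will include mock and irrelevant-CAR groups. All cells will be activated and expanded for about five days, receive any mRNA the day before injection, and be given on days 0 and 5, counting from surgery. Clearance of about half the control tumors is still expected.

**Primary analysis.** Mice will be imaged repeatedly on days 2–8, since expanded controls begin to cause regression near day 8. Log bioluminescence will be modeled by treatment, day and their interaction, accounting for donor and repeated measurements. Each candidate will be contrasted with its same-donor controls.

**Follow-up and ranking.** The early interval is established for a three-CAR mRNA product, and these candidates could act later. Imaging will therefore continue, and candidates will be ranked on early burden reduction, with relapses and delayed responses reviewed before any is dropped.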